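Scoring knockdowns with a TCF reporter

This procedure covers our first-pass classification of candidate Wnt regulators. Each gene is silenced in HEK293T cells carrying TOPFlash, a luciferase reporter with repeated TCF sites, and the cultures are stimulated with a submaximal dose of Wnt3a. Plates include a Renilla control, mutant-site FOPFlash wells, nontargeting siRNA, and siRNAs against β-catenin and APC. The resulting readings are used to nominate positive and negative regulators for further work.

Interpret this assay in the standard direction. The concern about activator loss brightening a TCF reporter applies to POPTOP in the C. elegans L4 somatic gonad, where signaling relies on LIT-1-driven POP-1 export. These are human cells responding through β-catenin stabilization, so the worm localization and fate tests are unnecessary.

1. Subtract blanks and divide firefly by Renilla in each well. This corrects for transfection efficiency and cell number.
2. Divide each ratio by the stimulated nontargeting mean from that plate, so that separate runs are comparable.
3. Verify that β-catenin knockdown lowers the signal and APC knockdown raises it. Experience with TCF reporters varies across labs, and these controls confirm the direction in yours.
4. Set aside treatments that shift FOPFlash similarly or sharply reduce Renilla, because they may affect general transcription or viability.
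5. Nominate genes whose knockdown lowers the signal beyond control variation as positive regulators, and those whose knockdown raises it as negative regulators. Repeat with an independent siRNA to guard against off-target effects.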